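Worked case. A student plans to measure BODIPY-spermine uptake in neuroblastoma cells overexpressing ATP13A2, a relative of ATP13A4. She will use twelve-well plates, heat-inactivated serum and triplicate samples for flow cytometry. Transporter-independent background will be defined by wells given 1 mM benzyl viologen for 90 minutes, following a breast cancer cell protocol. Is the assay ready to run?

Her definition of background assumes that a blocker keeps working when both the cell and the transporter change. Yet a compound that slows a pathway in intact cells could be acting anywhere along it, including at a step that other cells do without.

ATP13A4 gives grounds for concern. Benzyl viologen reduces native polyamine uptake in a breast cancer line, but spares uptake driven by overexpressed ATP13A4 in non-tumorigenic breast cells, possibly because its target lies upstream and varies with cell type. For her cells, failure is only a suspicion. If it occurs, she will count real transport as background and underestimate ATP13A2.

She should first pilot benzyl viologen beside methylglyoxal bis(guanylhydrazone), or MGBG, a competing substrate that does reduce ATP13A4-driven uptake. Give MGBG at 10 µM for 30 minutes, then 1 µM probe for two hours, and check viability. Test both drugs and vehicle on parental, wild-type and catalytically dead lines. If wild type far outshines the mutant, a drug that changes nothing is a poor control. She should adopt whichever compound narrows that gap without harming the cells.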